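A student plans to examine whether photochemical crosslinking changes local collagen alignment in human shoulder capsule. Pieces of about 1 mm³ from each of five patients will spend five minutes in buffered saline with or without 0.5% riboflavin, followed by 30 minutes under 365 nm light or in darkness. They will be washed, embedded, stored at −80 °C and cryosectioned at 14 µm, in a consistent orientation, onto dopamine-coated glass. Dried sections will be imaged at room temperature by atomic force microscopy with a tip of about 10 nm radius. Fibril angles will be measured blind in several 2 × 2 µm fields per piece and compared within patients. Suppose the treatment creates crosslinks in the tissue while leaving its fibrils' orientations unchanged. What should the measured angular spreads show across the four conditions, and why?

Angular spread describes how much the fibrils in a field differ in direction. Riboflavin under 365 nm light forms covalent bonds at the molecular scale, which a 10 nm tip cannot resolve. The tip can trace fibrils tens of nanometres wide, but their directions are, by assumption, unchanged. Saline, riboflavin in darkness and light alone give them no reason to turn either.

Could drying create a difference anyway? It would have to rotate fibrils within the section plane by different amounts in crosslinked and untreated tissue. A 14 µm section stuck to dopamine-coated glass is restrained sideways and shrinks mainly in thickness. Fibrils become thinner and settle together, but largely keep their in-plane directions. All four conditions are also cut and dried alike, so any small distortion should be shared and is unlikely to affect the comparison.

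Capsule collagen varies from place to place, and a 2 × 2 µm field samples very little of it, so individual fields and pieces will differ. Averaging several fields and comparing within patients reduces this scatter, which favours no particular treatment.

The angular spreads should therefore be similar across all four conditions, within sampling variation, with no consistent narrowing or broadening after riboflavin plus light, because the crosslinks have secured the collagen in the arrangement it already had.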